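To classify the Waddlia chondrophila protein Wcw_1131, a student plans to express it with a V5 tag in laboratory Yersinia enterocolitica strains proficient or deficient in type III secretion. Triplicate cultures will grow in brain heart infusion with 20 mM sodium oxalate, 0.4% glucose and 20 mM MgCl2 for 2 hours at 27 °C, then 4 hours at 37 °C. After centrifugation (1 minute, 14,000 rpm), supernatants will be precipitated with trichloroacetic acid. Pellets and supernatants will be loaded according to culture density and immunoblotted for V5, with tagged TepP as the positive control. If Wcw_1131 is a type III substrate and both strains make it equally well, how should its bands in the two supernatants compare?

Let's follow the protein from the bacterium to the blot. Oxalate removes free calcium, and the shift to 37 °C induces the Ysc secretion system, so these are the usual conditions for making Yersinia release its type III substrates into the medium. Their N-terminal signals are often recognized across species, even without the native chaperone, and TepP will show us whether induction worked.

Could our protein get outside by another route? Lysis or a few carried-over cells would put V5 in either supernatant. To erase the contrast, though, that leakage would have to rival active secretion. In a six-hour culture we expect little lysis, and we have no particular reason to think the deficient strain is more fragile. A minute at full microcentrifuge speed pellets the bacteria well. Reprobing for a cytoplasmic protein would settle the origin of any unexpected band. The flagellar exporter is another possible exit, but it is downregulated at 37 °C.

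Could secreted protein get left behind? Some exported proteins aggregate or stick to cells and go down with the pellet, and acid precipitation loses a little more. We would need to lose nearly all of it to miss the difference by immunoblot, and nothing given suggests that. Trichloroacetic acid recovers proteins broadly, and the linear V5 epitope tolerates denaturation.

Finally, we load the gel. Actively secreting Yersinia slow their growth in low calcium, so the two cultures may finish at different densities, but loading by density accounts for that.

We therefore expect a clear Wcw_1131 band in the supernatant of the proficient strain and an absent or much fainter band in that of the deficient strain, mirroring TepP. Both pellets should contain the protein, perhaps slightly less in the proficient strain because some has been exported.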